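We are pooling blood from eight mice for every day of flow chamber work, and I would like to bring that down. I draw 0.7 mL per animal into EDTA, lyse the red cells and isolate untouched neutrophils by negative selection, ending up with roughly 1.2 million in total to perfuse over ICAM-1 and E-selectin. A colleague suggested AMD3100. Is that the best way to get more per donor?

I would first try removing the donors' platelets. Mouse neutrophils often have platelets stuck to them, and your kit probably discards those cells. AMD3100 changes the population you sample while leaving that loss in place, and gentle spins clear only unbound platelets.

Once you have ethical approval, give about 2 µg/g of anti-GPIbα intravenously, several hours to a day ahead, and give controls an isotype antibody. The mice will bleed easily, so handle them carefully. Any expressing human FcγRIIA need close watching for shock or thrombosis. Use CD41 to verify a platelet fall exceeding 90%.

At the terminal bleed, record the volume and count starting neutrophils. Divide purified cells by volume for yield, and by starting cells for recovery, which separates reduced loss from higher circulating counts. Measure CD41 on Ly6G-positive cells before and after selection.

You might get two to three times as many cells, although that is poorly established and may vary with kit and anticoagulant. Switch if recovery improves while purity, viability, CD62L, CD11b and adhesion to your coating hold steady.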